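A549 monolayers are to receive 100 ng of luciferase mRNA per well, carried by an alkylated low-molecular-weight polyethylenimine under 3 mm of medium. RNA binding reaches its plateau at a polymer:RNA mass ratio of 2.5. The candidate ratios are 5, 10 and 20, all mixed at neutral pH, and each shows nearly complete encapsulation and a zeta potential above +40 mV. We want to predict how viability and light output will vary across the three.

Begin with what produces the readings. The wells receive 0.5, 1 and 2 µg of polymer, which suggests that ratio 5 is safest. Cells, however, respond to the material that reaches them, which is the added amount multiplied by the fraction delivered.

A particle of diameter d sinks at v = Δρgd²/(18η), where Δρ is its density above the medium's, g is gravitational acceleration and η is viscosity. In still medium of depth h, the fraction deposited by settling after time t is approximately vt/h, up to a maximum of one.

For illustration, assume Δρ = 100 kg/m³ and η = 0.0008 Pa·s. A 1,000 nm particle falls about 0.25 mm per hour, so roughly two thirds arrive within eight hours. At 250 nm, only about 4% arrive by settling. Diffusion narrows this gap, but size can still outweigh a fourfold difference in polymer.

Neither encapsulation nor zeta potential supplies d. An alkylated polycation can bind all the RNA and remain strongly positive while being too scarce to keep the particles dispersed. Ratio 5 could therefore give the most light and the worst survival. The procedure follows from that possibility.

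1. Before predicting anything, measure diameter at all three ratios after the real complexation time, preferably also in medium.
2. Measure viability and luminescence at the fixed RNA dose.
3. Vary size at fixed composition by remaking any micron-sized preparation at pH 5.4, with buffer-only and polymer-only controls. Smaller particles together with better survival implicate aggregation.
4. Check arrival by imaging labeled RNA at 4, 8 and 24 hours, looking for large puncta and early uptake.
5. Select among dispersed, tolerated preparations by the function you ultimately need, trying more polymer before acidic mixing.

This model has limited direct support. Mixing pH can affect other particle properties, and free polymer can still dominate toxicity at high doses.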